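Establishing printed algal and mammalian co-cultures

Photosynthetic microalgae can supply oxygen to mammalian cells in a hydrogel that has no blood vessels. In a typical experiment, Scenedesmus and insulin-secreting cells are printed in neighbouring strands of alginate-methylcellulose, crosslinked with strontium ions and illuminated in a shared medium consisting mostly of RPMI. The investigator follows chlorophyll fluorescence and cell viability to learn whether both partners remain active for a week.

Soak every construct for five minutes in ammonium-free TRIS-phosphate algal medium immediately after removing the crosslinker, and only afterwards add the shared medium. Keep the gel fully covered for the whole period, because a momentary wash achieves little. Without this interval, the algae may look normal yet lose essentially all photosynthetic activity within about four days, however compatible the medium's ingredients seem. The effect is unexplained and documented for a single strain in blended medium. Verify it locally by following soaked and unsoaked constructs for a week beside controls grown in algal medium.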